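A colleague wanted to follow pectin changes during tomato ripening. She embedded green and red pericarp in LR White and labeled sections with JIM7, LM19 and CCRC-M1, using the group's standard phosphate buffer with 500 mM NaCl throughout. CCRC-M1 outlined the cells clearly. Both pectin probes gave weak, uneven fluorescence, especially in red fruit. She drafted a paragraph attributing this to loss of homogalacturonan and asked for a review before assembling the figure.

Fluorescence reports how much antibody stays on a section, which depends on the buffer as well as the wall. The 500 mM NaCl that suits mouse CCRC antibodies can make rat LM and JIM antibodies label erratically, probably by weakening their hold on the glycan. Her images therefore cannot yet show pectin loss, however good CCRC-M1 looks. She should test salt before questioning either the fruit or the anti-rat secondary.

1. Make 10 mM potassium phosphate, pH 7.2, in two versions, one with 5.84 g/L NaCl (100 mM) and one with 29.2 g/L (500 mM).
2. Mount replicate adjacent sections on separate slides for the two buffers. Give each set known positive tissue and a no-primary control, as background may rise with less salt.
3. Block and apply JIM7 or LM19 as usual, preferably in the assigned buffer.
4. Use that buffer for every wash and for the secondary dilution. This is the essential step, because the bound primary is exposed to both solutions.
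5. Keep antibody lots, dilutions, incubation times and camera exposure equal.

If specific labeling recovers at 100 mM, she should redo both ripening stages in that buffer. If even the positive tissue is weak under both conditions, the secondary and primaries need checking. If the positive tissue is bright at 100 mM while the pericarp remains weak, the fruit has few accessible epitopes. Even then, masking or altered esterification could account for the result without any loss of polymer.

CCRC-M1 should stay at 500 mM on its own slides, and her methods should state the buffer for each antibody. The lower concentration is a working value from one laboratory's Arabidopsis experience, with no established optimum, so her own comparison will show whether it matters for these probes in tomato.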